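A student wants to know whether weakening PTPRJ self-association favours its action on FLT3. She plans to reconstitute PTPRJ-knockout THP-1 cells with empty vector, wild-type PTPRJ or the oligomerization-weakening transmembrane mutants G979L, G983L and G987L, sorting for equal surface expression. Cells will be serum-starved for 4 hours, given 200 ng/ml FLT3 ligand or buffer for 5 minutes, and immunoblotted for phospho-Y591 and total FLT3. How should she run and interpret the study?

My first thought is that these substitutions might alter catalysis itself. However, they lie in the membrane, well away from the cytoplasmic catalytic domain, so a direct change large enough to mimic better access seems unlikely. Any activation caused by weaker self-association belongs to the effect she is testing.

I also wonder what the handling does. A sorting antibody could cluster PTPRJ, but expansion afterwards dilutes it away. Starvation lowers background signalling equally across lines, and five minutes of ligand allows little receptor degradation. Detergent frees phosphatases to act on FLT3 after lysis, which could erase the signal, but cold buffer with fresh vanadate handles that.

I would therefore run it as planned, using expanded cells, rechecking surface PTPRJ and FLT3, and comparing phospho-Y591 per total FLT3 on unsaturated blots. Empty vector should give the strongest ligand response, and wild type should reduce it. If weakening self-association favours action on FLT3, the mutants should reduce it further, with agreement among them strengthening the case. Mutants matching wild type would show no advantage under these conditions, while higher phosphorylation would suggest impaired function. A reduction would support her hypothesis, although attributing it specifically to substrate access would need an association measurement.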